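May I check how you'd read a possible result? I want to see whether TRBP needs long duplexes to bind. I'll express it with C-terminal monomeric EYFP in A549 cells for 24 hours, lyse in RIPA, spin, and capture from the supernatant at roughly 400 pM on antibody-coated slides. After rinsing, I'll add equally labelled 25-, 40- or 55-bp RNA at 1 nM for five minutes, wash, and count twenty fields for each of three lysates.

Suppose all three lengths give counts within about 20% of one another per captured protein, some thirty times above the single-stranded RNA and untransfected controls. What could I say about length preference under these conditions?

Each spot is an RNA that bound and survived washing, so with equal labelling, counts per protein compare retention directly. Thirtyfold over both controls says that binding needs a duplex and your captured protein. Could EYFP or a lysate partner be responsible? Monomeric EYFP doesn't bind RNA and is the same for every length. A partner would have to survive RIPA, dilution and rinsing, then outbind overexpressed TRBP, itself a tight duplex binder, which seems unlikely.

So I'd say TRBP shows no appreciable length preference from 25 to 55 bp at 1 nM in this assay. A 25-bp duplex is enough for stable binding.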